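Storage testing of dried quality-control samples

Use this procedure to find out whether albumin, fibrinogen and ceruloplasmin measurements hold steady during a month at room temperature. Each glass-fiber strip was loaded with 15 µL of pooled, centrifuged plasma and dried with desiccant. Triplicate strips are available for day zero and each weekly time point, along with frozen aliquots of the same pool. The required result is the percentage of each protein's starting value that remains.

A hurried analyst who trimmed these like blood-separation strips would throw away part of a measured dose and report falsely low recovery. Trimming belongs to strips on which whole blood separates by lateral flow. On those, the 5 mm adjoining the red cells can yield almost double the protein per area, so we discard it, extract the 5 to 20 mm window and correct shared offsets with total protein.

These strips received a known volume of plasma that was already free of cells. No separation took place on them, and they have no red-cell boundary. Use ordinary whole-sample extraction.

1. Place the entire strip in one tube, cutting it into pieces if necessary. Including all the material captures the full dose, however it spread during drying.

2. Add the assay's usual volume of extraction buffer and internal standards. Keep mixing time and temperature constant, so that handling differences do not resemble storage losses.

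3. Process 15 µL of a freshly thawed pool aliquot and a blank strip with every batch. The liquid reveals changes in the assay, while the blank reveals background.

4. Quantify each protein against the batch calibration curve. Use the pipetted 15 µL as the sample volume, since there is no need to estimate it from area.

5. Calculate the mean and coefficient of variation for each triplicate. Investigate variation of 20% or more, because poor precision can obscure a trend.

6. Calculate percentage remaining = 100 × (mean concentration at that time / mean concentration on day zero). Do not rescale to total protein, since a general decline in extractable protein is one of the changes this test should detect.

7. Plot each protein against storage time beside its liquid control, and apply the acceptance limit set beforehand. A decline confined to the strips points to degradation or reduced extraction after storage. A matching decline in the liquid calls for checking the assay first.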